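When several things make up a measurement, one can collapse while the total barely moves. Think of tumours in mice fed fish oil. A drug can deplete the cancer cells without measurably reducing tumour size, probably because fluid and dead tissue take up the room. Calipers count it all as cancer, and a working drug looks useless.

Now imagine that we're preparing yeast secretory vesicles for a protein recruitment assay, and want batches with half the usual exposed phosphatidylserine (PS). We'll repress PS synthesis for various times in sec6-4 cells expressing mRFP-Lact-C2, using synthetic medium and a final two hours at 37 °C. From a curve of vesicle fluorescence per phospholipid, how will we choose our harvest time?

We're following one declining component through an aggregate reading, so anything that stays behind will make the decline look shallower. Read fluorescence for tumour size and exposed PS for living cells. If we wait for brightness to halve, we'll overshoot, and we may wait forever.

That's because vesicles containing no PS still fluoresce. We don't know why, but the amount depends on the medium, and in synthetic medium a provisional figure is two-thirds of normal. Half exposure would then lie near 83% brightness, while 70% would mean almost none left.

So run PS-free sec6-4 cho1Δ, expressing the probe, beside each time course, with the same medium and 1 mM ethanolamine in every flask. Subtract its value from every point, including the unrepressed control, and harvest when the corrected signal reaches half the corrected control.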